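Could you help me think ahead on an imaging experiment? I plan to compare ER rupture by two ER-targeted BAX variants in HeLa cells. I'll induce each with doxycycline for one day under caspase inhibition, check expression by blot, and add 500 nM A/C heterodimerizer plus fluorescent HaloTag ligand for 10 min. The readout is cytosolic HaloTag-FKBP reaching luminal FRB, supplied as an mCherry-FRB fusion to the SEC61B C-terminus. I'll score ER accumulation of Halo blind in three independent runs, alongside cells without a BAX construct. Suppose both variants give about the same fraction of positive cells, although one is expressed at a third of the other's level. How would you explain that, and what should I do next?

Let's follow Halo-FKBP from the cytosol. It is too large to cross intact ER, whereas the dye and dimerizer enter freely. Once a sufficient opening exists, it diffuses in and is trapped on FRB. We then reduce that accumulation to a yes or no, discarding how many openings there were and when they formed. Caspase inhibition helps keep damaged cells in our count.

Could Halo meet FRB without crossing? SEC61B is normally tail-anchored, so we might worry that a bulky extension leaves FRB outside. However, the extension also lets the transmembrane segment emerge during translation, allowing cotranslational insertion with the C-terminus luminal. To explain our result, enough FRB would have to face outward to make intact cells positive, and our cells without BAX would show that directly. Provided they stay diffuse, as I expect, we can dismiss it.

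The larger issue is the assay's ceiling. We allow a whole day for damage, and a few openings may admit enough reporter to the continuous lumen in ten minutes. Threefold more BAX then need not add any positive cells. The plateau can lie below 100% if only some cells express BAX, which a blot's average conceals.

Our likeliest explanation is therefore that both variants rupture the ER and both exceed the amount needed to score positive. The scarcer one could be more potent, but this endpoint cannot establish that. Next we should titrate doxycycline, sample earlier, and compare positive fractions and Halo accumulation rates at matched expression below the plateau.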